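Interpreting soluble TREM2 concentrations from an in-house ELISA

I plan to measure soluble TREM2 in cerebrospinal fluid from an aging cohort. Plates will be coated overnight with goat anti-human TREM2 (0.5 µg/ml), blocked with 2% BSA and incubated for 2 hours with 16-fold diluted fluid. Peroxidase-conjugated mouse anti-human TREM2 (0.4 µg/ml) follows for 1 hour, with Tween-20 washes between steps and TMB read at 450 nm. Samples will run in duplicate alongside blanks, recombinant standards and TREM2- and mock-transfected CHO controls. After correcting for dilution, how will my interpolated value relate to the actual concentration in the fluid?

Let's begin with what makes the colour: peroxidase left in the well after washing. Ordinarily, it stays because TREM2 links the goat and mouse antibodies. If the fluid contained no TREM2, what else could hold it there?

Human antibodies against animal immunoglobulins could bridge the pair, and our blanks and CHO controls would not reveal that. However, cerebrospinal fluid has a few hundred times less IgG than serum, and still less IgM, and we dilute it another 16-fold. To matter, bridging would have to rival a true signal of roughly 100–300 pg/ml in the well. That might happen in an occasional donor with strong heterophile antibodies or a leaky barrier, but it is unlikely across the cohort. A cross-reacting protein would need to be recognised by both antibodies, which is less likely still. Without TREM2, we would expect readings near the blank.

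Could we be hiding signal? Our diluted sample contains little protein to interfere, and roughly a femtomole of TREM2 per well should not exhaust the coating. Adding the detector after a wash also prevents the usual hook effect. The recombinant standard may react somewhat differently from native protein, but that mainly applies a common scale factor, affecting comparisons between assays more than between our donors.

For readings within the standard curve, our interpolated value multiplied by 16 should therefore be a reasonable estimate of the actual soluble TREM2 concentration, probably a few ng/ml, expressed relative to that recombinant standard and tracking real differences between people.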